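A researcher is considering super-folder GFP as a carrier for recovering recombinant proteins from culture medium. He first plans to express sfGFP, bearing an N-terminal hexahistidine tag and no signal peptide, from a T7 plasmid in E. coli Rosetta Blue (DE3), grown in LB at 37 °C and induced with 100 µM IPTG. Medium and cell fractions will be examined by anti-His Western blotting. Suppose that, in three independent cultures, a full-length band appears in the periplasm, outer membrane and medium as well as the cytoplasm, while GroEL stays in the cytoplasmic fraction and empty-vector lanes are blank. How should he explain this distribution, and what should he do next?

An anti-His blot reports tagged protein of a given size in a fraction, regardless of how it got there. Blank empty-vector lanes rule out a cross-reacting host protein, so the band is sfGFP. The question is what he would see if the cells exported none of it.

The obvious alternative is lysis, since sfGFP is abundant and stable enough to accumulate from dead cells. But lysis would release GroEL too, which is also abundant and easily detected. For lysis to explain the medium band, the GroEL blot would have to miss the same proportional release that the His blot detects. That is conceivable for a trace band, but unlikely for a substantial one, and a dilution series of lysate would set the limit.

The cell fractions are less secure. Osmotic shock can release small cytoplasmic proteins while retaining a complex as large as GroEL, and aggregated sfGFP can sediment with outer membranes. Either could produce a band in the wrong compartment, although sfGFP's high solubility makes heavy aggregation less likely. Neither explains the protein in the medium, which is collected before those treatments.

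The best working explanation is therefore that sfGFP leaves the cells without a signal peptide and without appreciable lysis. The periplasmic and outer membrane bands fit passage through the envelope, but do not establish a route or a transporter. If the route matters, he should test protease accessibility on intact cells and add a small cytoplasmic marker. For his practical aim, he should go ahead and fuse sfGFP to a few proteins of different sizes through a cleavable linker, comparing each with its unfused partner. He should measure the full-length yield, the fraction in the medium and the partner's activity over time, repeating the GroEL control for every construct because a fusion may damage cells where sfGFP alone does not.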